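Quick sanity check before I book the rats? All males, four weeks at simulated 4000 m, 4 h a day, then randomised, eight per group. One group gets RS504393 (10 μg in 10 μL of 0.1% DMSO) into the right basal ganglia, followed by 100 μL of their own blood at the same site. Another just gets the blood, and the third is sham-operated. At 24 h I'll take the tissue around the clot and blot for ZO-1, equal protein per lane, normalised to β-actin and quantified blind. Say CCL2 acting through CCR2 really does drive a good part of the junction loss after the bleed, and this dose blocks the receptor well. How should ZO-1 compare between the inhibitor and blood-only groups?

Let's start with what a ZO-1 blot assumes. It works best on uniform tissue, where equal protein means equal amounts of brain and actin per cell is steady. Around a clot we also have haemoglobin, leaked plasma and incoming leukocytes. Could that create or hide a difference? Both groups get the same 100 μL of blood, and normalising to actin largely corrects for dilution by blood protein. Fewer leukocytes after CCR2 blockade could trim the actin signal, but at 24 hours resident cells should still supply most of it. If we sample the same rim and exclude the clot, this should be small beside a substantial rescue.

Next, we notice that only the inhibitor group gets solvent. Could that protect junctions by itself? Ten microlitres of 0.1% DMSO contains just 10 nL of DMSO, which is then diluted by blood and tissue fluid, far below the amounts usually associated with protection. The extra fluid adds a tenth to the injected volume and would, if anything, slightly worsen the injury. Neither is likely to mimic or erase the drug effect, although giving the blood-only rats the same vehicle injection would tidy this up without extra animals. We are taking good receptor blockade as given, but at 1 mg/mL in so little DMSO we should check that this poorly water-soluble compound has not precipitated.

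So we expect more ZO-1 relative to β-actin in the inhibitor group than in the blood-only group, with sham probably highest. The rescue should be partial, because thrombin, blood breakdown products and mechanical damage also disrupt junctions independently of CCR2. All groups share the altitude exposure, so it does not confound that comparison.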